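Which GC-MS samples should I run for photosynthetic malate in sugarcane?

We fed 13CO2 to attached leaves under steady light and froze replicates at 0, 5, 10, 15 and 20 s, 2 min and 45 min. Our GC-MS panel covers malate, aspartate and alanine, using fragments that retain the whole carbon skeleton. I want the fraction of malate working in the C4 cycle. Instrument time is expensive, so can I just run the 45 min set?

Run the early samples too. On any instrument, late labelling gives an upper bound, because it can include slowly labelled, non-photosynthetic malate.

Aspartate shares malate's precursor and is almost entirely active, so it tracks the fast pool. Check that its unlabelled percentage (m0) drops towards zero in one phase. Regress malate m0 (%) on aspartate m0 (%) across individual 0–20 s samples. Assuming both active pools label at similar rates, your active percentage is 100 minus the intercept.

Findings vary between labs and the gap may be small, so compare this with your 45 min value.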